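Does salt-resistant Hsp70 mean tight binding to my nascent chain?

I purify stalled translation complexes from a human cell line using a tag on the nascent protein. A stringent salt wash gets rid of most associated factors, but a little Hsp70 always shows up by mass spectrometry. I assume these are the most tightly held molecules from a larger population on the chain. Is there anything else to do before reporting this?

Yes, because that Hsp70 may have bound during purification. Stringent washing can leave your chain on a bare 60S, and segments that used to touch the 40S may then look like unfolded substrates. Ask three questions.

Is the small subunit still there? Express every iBAQ relative to the mean of the large-subunit proteins. A chain near one, little 40S and appreciable eIF6 suggest that you have chain-bearing 60S particles.

Does length matter? Prepare unfolded and folded lengths in exactly the same way. If Hsp70 holds steady alongside eIF6, suspect something common to them all, such as the ribosome or tag.

Most importantly, where does it sit? Move the sample into HEPES, 100 mM KCl and magnesium, without arginine, and add 1 mM DSBU for an hour at 25 °C. Search for crosslinks among all components, and see whether Hsp70's partners lie at the tunnel exit or the subunit interface. Missing links to the chain mean little unless it links elsewhere.

Direct chain contacts plus length dependence support real binding. Flat occupancy with only ribosomal contacts should be reported as likely background. Evidence for the mechanism is limited, and you would need a gentler preparation to explore what happens in cells.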